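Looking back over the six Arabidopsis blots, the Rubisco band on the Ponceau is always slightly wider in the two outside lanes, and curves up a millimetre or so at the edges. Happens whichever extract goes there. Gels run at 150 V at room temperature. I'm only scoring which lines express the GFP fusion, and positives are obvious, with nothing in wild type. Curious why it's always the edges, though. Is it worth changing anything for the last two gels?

No, run the last two the same way. That's an ordinary edge effect, and it won't affect a yes or no call on GFP.

The outside lanes have no sample on one side, so their salt and protein spread sideways and the bands widen. The edges of the gel also shed heat better than the middle, so they run slightly slower and the bands curve upwards. Rubisco is so abundant that it shows off every small distortion.

If you want a prettier one for a figure, fill the outermost and any empty wells with the same volume of 1x sample buffer and run at 100 to 120 V.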